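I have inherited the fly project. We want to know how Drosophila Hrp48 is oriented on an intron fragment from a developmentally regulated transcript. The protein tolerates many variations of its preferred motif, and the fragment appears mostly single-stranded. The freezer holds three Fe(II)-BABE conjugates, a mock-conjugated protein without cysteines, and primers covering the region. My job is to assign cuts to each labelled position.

Ordinarily I would keep everything purified to spare the radicals, but that leaves every mediocre motif free to recruit Hrp48 and get cut. Other nuclear proteins would probably occupy those motifs, and the improved contrast could be worth some quenching.

I will therefore put 0.1 µM heated, snap-cooled RNA into binding buffer with 9% splicing-competent fly nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Hrp48 will now have competitors, so I will supply plenty, at 0.9 and 1.2 µM. After binding and chilling, the tubes get fresh ascorbic acid to 5 mM and peroxide to 0.025% for ten minutes on ice. Then I will quench, recover the RNA and extend the primers.

The mock protein goes into identical extract. Once lanes are scaled by their unchanging bands, a doubling over mock counts as strong, and 1.2–2-fold counts as weak and needs repeating.

I cannot assume the benefit carries over to flies. My pilot will titrate conjugate both with and without extract, and the best repeatable ratios will settle the conditions.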